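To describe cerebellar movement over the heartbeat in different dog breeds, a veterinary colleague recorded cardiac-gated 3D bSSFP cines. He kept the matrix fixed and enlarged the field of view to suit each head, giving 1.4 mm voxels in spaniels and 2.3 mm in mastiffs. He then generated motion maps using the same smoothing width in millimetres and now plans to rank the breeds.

His ranking could reflect voxel size. Phase-based optical flow can overstate displacement in voxels larger than about 1.8 mm, even with his matched matrix and smoothing. Because intensity changes drive the estimate, mixing cerebellum with fluid cannot be trusted to dampen it.

He should rescan the mastiffs at 1.4 mm with a larger matrix, then pad all images to common dimensions. The cutoff is tentative and unverified in dogs, so he should also scan one dog twice at both voxel sizes and weigh the discrepancy against repeatability.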